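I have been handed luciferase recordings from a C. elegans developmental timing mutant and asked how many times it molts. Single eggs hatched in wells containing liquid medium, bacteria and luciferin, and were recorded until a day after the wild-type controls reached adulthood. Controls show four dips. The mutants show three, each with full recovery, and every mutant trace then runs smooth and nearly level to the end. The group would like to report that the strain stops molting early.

A molt registers as a dip because the worm stops swallowing luciferin, so a dip count is a molt count only if every molt leaves that signature. When would it fall short? If the pharyngeal cuticle fails to shed, a steep rise can appear where the dip belongs. That is easily mistaken for vulval bursting, and the attempted molt goes uncounted. An incomplete dip could also be an aberrant molt. With either shape, I would recover worms from their wells and inspect their heads, since animals grown on agar might look normal.

These traces have neither shape. All three dips recover fully, and the signal stays smooth afterward. This is clean cessation of molting, and ordinary dip counting will do.

First, I will mark the start and end of each dip, using the same criteria for mutants and controls.

Second, I will number the dips in order within each well. A slow mutant's third molt can land near the wild-type fourth, so clock time should not set the label.

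Third, I will calculate the length of each molt and of the feeding interval before it. That also lets me check that the level stretch at the end comfortably exceeds the mutant's own interval between molts. The sustained light is consistent with the worms continuing to feed through that stretch.

Fourth, I will tabulate molts per animal for each genotype. Attempted and completed counts are the same here, and nothing suggests that bursting cut a recording short. I have no reason to add a recovery run or to block vulva formation.

Finally, I will write up the count with representative traces, the medium, the temperature and the recording length. The group's reading stands: under these liquid culture conditions, the mutant completes three molts and leaves the cycle one molt early.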